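A shifted band on a gel, marking protein bound to labelled DNA, can vanish when plenty of random DNA is added. The protein may still be highly selective, with the competitor possibly winning through abundance.

In yeast, anchoring several pathway enzymes on fat droplets can give less product than anchoring the best alone, probably because space runs short. In both cases, a capable component may look poor because something else occupies its partner.

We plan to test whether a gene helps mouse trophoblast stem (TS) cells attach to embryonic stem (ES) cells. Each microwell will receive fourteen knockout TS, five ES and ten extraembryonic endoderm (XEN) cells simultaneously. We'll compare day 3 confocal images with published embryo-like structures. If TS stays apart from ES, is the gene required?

Here, too, attachment is being judged with a rival present.

| Role | Gel | Yeast | Aggregate |
|---|---|---|---|
| Limited partner | Protein | Droplet surface | ES surface |
| Apparent failure | Labelled DNA | Best enzyme | TS |
| Rival | Random DNA | Other enzymes | XEN |

Crowding could thus make a dispensable gene seem essential.

Unlike random DNA, XEN is the tighter binder and needs no huge excess. Ten cells can enclose ES and exclude even normal TS, while five allow contact. Reports from other labs are mixed, so check by running wild-type and knockout TS at both doses, with ES and TS numbers fixed. Score contact on days 1 and 3. Implicate the gene only if knockout cells fail at a dose where wild-type cells attach.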